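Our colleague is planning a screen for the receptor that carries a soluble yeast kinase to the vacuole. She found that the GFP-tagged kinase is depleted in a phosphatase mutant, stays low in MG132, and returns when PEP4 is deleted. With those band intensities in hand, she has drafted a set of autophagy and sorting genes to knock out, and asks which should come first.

Moving straight from PEP4 rescue to a receptor screen is common, but it assumes a delivery step that band intensities cannot show. Losing vacuolar proteolysis might alter amino acid pools and TORC1 activity, switching off a signal that destroys the kinase elsewhere. This explanation is unproven, yet even full rescue could be indirect, leaving her no receptor to find.

Before ordering primers, she should image wild type, both single mutants and the double mutant with CMAC, measuring vacuolar and cytoplasmic GFP separately. What matters most is where the restored kinase sits, since undigested cargo should collect inside the vacuole.

She should then examine the phosphatase mutant that still has Pep4. GFP outlasts its fusion partner in the vacuole, so delivery should leave a fluorescent lumen and a band near 27 kDa that fades without Pep4. Finally, she should run extracts with and without phosphatase treatment. Reduced phosphorylation after rescue would point upstream of degradation.

Vacuolar accumulation with Pep4-dependent GFP release justifies the screen. If the kinase is cytoplasmic, she should postpone it and investigate signaling.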